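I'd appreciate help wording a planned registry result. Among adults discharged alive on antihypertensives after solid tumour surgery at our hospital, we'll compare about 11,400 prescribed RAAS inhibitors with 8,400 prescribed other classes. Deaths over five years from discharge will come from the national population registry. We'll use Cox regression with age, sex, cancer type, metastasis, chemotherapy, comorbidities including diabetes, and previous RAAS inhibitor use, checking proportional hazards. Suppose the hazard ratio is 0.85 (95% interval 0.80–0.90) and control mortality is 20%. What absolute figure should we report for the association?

Prescriptions weren't randomised, so the groups may differ in metastasis, chemotherapy, diabetes or previous RAAS inhibitor use. Those are all in your model, however, so 0.85 already allows for them as recorded. Unmeasured differences would matter to a causal claim, but you are reporting an adjusted association, and can go ahead and convert it.

Under proportional hazards, five-year survival in the RAAS group is control survival raised to the hazard ratio: 0.80^0.85 = 0.827. Mortality is therefore 17.3% against 20%, or **about 2.7 percentage points lower**. The interval limits give differences of 1.8 and 3.7 points, treating the 20% as fixed.

I would write: "RAAS inhibitor prescription at discharge was associated with lower five-year all-cause mortality than prescription of other antihypertensives (adjusted hazard ratio 0.85, 95% CI 0.80–0.90). At a reference mortality of 20%, this corresponds to an estimated mortality of 17.3%, an absolute difference of 2.7 percentage points (approximate 95% CI 1.8–3.7), or about 27 fewer deaths per 1,000 patients."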